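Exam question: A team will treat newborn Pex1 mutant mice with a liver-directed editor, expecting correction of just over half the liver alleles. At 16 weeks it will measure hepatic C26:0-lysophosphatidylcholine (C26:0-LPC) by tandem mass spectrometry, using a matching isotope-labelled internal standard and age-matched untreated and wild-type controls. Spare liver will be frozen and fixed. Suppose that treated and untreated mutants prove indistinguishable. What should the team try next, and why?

Model answer: Ion suppression in fatty liver extracts is the obvious concern, but the matching internal standard compensates for it.

The weakness lies in treating one member of a chemical class as representative of the rest. Molecules containing the same component can have different origins and rates of replacement. The bulk of the class may therefore disappear while a scarce member is unchanged, and neither measurement reveals what the other would show. Here C26:0-LPC holds only a small share of hepatic C26:0. Reading it as the whole would understate rescue and could end work on a useful treatment.

That argument shows only that divergence is possible. It is a particular fact about this model that C26:0-LPC stays near untreated levels through 16 weeks while total hepatic C26:0, histology and gene expression approach wild type. The cause is unknown.

The team should turn to its spare tissue with a separate prediction for each pool. Diet-derived phytanic and pristanic acids should normalize, as should liver-made C27 bile acid intermediates. Total C26:0, largely endogenous, should come close. For each marker that separates the controls, it should calculate (untreated − treated) / (untreated − wild type), with a confidence interval. It should also check editing, histology and the peroxisomal protein ABCD3, and suspect inadequate correction only if these other measures disappoint too.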